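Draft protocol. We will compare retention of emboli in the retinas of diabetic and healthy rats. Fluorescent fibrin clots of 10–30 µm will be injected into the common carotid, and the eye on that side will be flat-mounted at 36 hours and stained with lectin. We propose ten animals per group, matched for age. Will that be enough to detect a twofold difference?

Comments. The calculation assumes that a difference will survive until the only measurement. If both groups are moving towards the same limit, time removes the contrast, and replication cannot restore it. Immunologists see this with weak and strong T cell receptors, which induce distinct amounts of an activation marker at four hours but can reach the same plateau overnight.

Here, complete clearance would be the plateau. Diabetic rats could hold clots for much longer and still match controls at zero, so you would wrongly report no effect.

In rat brain, small fibrin clots can become undetectable within 24 hours, whereas beads remain for days. The retina can also be empty of fibrin by then, but the evidence is thin and does not establish how many clots lodge there initially, so check before fixing the group size.

1. Co-inject a low, known number of differently coloured polystyrene beads, and exclude eyes that receive few or none.
2. Pilot both groups immediately after injection and at 1, 3, 6 and 24 hours.
3. Estimate retention as the clot-to-bead ratio divided by its immediate value, noting that fragmentation can inflate it.
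4. Choose a time when healthy rats still have enough clots to count, and calculate animal numbers from the variation at that time.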